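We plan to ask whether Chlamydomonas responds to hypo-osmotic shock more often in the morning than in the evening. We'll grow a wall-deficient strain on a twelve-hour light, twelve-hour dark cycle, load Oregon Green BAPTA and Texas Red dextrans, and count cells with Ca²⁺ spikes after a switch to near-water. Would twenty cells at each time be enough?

Any sample size rests on an expected response rate, and yours would have to hold in a structural mutant. Rates from intact cells needn't carry over, even when the missing part looks like a mere hindrance to the stimulus. It may contribute to the response.

Here, wall-deficient strains seem to give essentially no hypo-osmotic spikes. Their greater sensitivity to salt is no guide. The cause is unsettled and a responsive minority remains possible, but you could easily compare zero with zero and decide that time of day is irrelevant.

Build the design around a walled wild type. Shock it by switching rapidly to deionized water with 50 µM CaCl₂, and define a response as a green/red ratio exceeding baseline by 3% for at least two successive frames. Include unstimulated traces at both times to measure false positives.

You can then plan on roughly 60% responding. Twenty cells per group would reveal only a very large change. Distinguishing 60% from 40% takes about a hundred walled cells at each time, spread across independent cultures, and more if those cultures vary much.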